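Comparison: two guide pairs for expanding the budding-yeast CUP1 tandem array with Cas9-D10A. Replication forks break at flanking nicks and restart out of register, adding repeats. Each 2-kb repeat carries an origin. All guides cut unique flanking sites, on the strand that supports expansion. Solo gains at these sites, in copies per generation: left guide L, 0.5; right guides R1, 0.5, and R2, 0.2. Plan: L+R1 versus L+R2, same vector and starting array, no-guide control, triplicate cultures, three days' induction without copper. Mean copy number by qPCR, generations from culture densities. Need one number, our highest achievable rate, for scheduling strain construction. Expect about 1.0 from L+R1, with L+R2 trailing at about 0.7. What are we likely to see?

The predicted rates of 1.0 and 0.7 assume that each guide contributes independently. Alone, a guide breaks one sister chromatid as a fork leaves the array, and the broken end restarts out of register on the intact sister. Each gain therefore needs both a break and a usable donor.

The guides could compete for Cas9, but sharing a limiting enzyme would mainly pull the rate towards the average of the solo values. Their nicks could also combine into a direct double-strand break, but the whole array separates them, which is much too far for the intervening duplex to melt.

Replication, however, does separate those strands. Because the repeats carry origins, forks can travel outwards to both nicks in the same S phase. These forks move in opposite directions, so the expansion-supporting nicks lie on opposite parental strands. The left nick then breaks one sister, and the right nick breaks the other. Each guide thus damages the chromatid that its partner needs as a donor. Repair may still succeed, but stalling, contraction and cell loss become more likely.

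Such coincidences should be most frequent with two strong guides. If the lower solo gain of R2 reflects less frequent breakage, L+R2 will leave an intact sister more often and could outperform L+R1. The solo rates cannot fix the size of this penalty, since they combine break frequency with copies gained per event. Nor do they say whether interference is the only way the flanks interact. Once independence is abandoned, the sum stops being a ceiling, and an occasional second nick might make the strong guide's breaks more productive.

The fork geometry cannot settle that. It has been found experimentally that a strong guide paired with a moderate one tends to exceed the summed solo rates, often by twofold or more. Two strong guides tend to fall short of their sum and sometimes stall. Simultaneous breakage is only a suggested reason for the shortfall, and the pattern rests on few pairs, so its size here is uncertain.

The likely result is therefore a reversed ranking, with L+R2 at roughly 1.5 copies per generation or more and L+R1 below 1.0. Run the comparison, adding each guide alone in the same vector so that any excess over the sum can be seen directly. Plan strain construction around L+R2, and fix the schedule from its measured rate. That figure will be the best of the pairs tested, since other partners could differ.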